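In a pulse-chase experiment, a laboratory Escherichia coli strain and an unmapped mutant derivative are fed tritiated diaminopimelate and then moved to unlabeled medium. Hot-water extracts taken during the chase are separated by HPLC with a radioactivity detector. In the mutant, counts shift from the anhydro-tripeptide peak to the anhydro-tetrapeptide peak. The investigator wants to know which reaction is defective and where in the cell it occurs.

The necessary measurements follow from the route the label takes.

It first enters the wall, where periplasmic L,D-transpeptidases generate tripeptide stems. Turnover releases whatever stems are present. Reduced transpeptidation can thus move counts into anhydro-tetrapeptide before any fragment reaches the cytoplasm. It follows that you must digest the labeled sacculi with muramidase and look for depleted tripeptides and 3-3 cross-links.

The label next crosses the inner membrane through AmpG and meets the recycling L,D-carboxypeptidase. A defect here moves counts in the same direction, and hot water pools both compartments. Therefore, repeat the chase with ampG deleted from both strains, counting fragments in cells and medium. Only a difference arising before import should survive.

Finally, Mpl joins recycled peptides to UDP-MurNAc. If trimming has failed, label should collect in UDP-MurNAc-tetrapeptide, so identify and count that peak alongside the pentapeptide precursor. Intact trimming should keep it negligible even when the wall supplies extra tetrapeptide.

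Assign the defect when all three readings agree. They have limited experimental backing and no numerical cutoffs, and the redundant transpeptidases of E. coli may soften the wall changes.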